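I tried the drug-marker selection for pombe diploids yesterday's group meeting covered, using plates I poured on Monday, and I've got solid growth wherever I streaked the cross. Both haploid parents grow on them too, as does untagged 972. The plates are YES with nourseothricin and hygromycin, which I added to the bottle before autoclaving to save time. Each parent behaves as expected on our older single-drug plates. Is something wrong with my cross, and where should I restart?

Your cross is probably fine. Autoclaving almost certainly inactivated the drugs: 972 shouldn't grow on either, and both parents behave properly on the older plates. The growth you have therefore says nothing about whether you made diploids.

Restart by pouring new plates. Autoclave the YES agar, cool it to about 55°C, then add nourseothricin to 100 µg/ml and hygromycin B to 100 to 200 µg/ml from sterile stocks, or match the concentrations in your working plates. Streak both parents and 972 on one, with a doubly resistant strain if you have one. Only that last strain should grow. If the others still do, check the stocks and your dilutions.

Set up a fresh cross too, because pombe zygotes go straight into meiosis unless returned to rich medium, and an old cross can yield doubly resistant haploid recombinants. Mix freshly grown parents on ME or SPA at 25°C, and streak onto the double-drug plates at a couple of times, say 8 and 16 hours. Colonies should appear in three or four days at 30°C.

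Confirm several candidates by their larger cells, darker pink color on phloxine B, and azygotic asci on sporulation medium. Freeze good ones promptly, since they sporulate as colonies age. If you keep recovering haploids, select earlier, or use ade6-M210/ade6-M216 complementation on medium lacking adenine. For bulk meiotic DNA profiles, though, stay with drug selection, using nonswitching H1Δ17 parents with one marker linked to each mat1 allele. Standard ade6 diploids include cells that express only one mating type or mate, which distorts the peaks.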